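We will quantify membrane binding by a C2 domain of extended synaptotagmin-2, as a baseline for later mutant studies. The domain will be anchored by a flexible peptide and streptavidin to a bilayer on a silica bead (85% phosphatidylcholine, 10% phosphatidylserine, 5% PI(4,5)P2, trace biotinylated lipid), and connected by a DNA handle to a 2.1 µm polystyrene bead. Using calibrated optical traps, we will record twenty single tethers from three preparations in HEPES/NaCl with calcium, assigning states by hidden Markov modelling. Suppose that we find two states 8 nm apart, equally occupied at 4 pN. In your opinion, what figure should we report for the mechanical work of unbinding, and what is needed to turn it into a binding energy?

At equal occupancy, the two states have equal free energy under load, and the work of the transition is force multiplied by extension change.

One concern is whether handle and trap contributions cancel. At equal force, the DNA is equally stretched in both states. At fixed trap separation, unbinding lowers the force and the DNA recoils, so the step must be expressed at constant force. With calibrated traps, this is a routine correction.

The peptide's contribution does not cancel, because unbinding releases it to stretch. If it supplies most of the step as a roughly linear spring, it stores roughly half the work. It also holds the domain near the bilayer, favouring rebinding relative to free protein. Both effects matter for binding energy but leave the measured work intact.

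The figure to report is 4 pN × 8 nm = 32 pN·nm, about 7.8 kBT or 19 kJ/mol at room temperature. Subtracting the change in peptide stretching energy, using a worm-like chain model and the anchor geometry, gives the zero-force tethered unbinding energy, very roughly 4 kBT. A standard binding energy then requires correction for the tether's effective concentration at the impenetrable membrane, with the lipid standard state and calcium concentration specified.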